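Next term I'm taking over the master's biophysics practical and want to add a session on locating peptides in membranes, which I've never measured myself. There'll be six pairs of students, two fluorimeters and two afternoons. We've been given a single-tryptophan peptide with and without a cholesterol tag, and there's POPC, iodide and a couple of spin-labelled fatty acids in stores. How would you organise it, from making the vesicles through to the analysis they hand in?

Have students compare both peptides, using spectra and iodide on afternoon one and spin labels on afternoon two. Give each pair an hour per afternoon on a fluorimeter, and rehearse everything yourself, confirming binding by flotation and saving backup data.

Supply dried POPC films to hydrate and extrude through 100 nm filters, with ready-made vesicles for the first pairs. Use 5 µM peptide and 500 µM lipid, exciting at 295 nm and scanning 310 to 400 nm.

Titrate fresh iodide to 0.2 M with and without vesicles, balancing salt with KCl. Add spin labels to 5 and 10 mol% from matched ethanol stocks, including solvent controls and vesicle blanks.

Ask for emission maxima, dilution-corrected Stern-Volmer plots and a location argued from pooled class data. Remind them that an anchored peptide's tryptophan can remain in water. A deep label such as 16-doxyl may loop up to the surface, so if it alone quenches, they should rely on spectra and iodide without assigning a depth.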